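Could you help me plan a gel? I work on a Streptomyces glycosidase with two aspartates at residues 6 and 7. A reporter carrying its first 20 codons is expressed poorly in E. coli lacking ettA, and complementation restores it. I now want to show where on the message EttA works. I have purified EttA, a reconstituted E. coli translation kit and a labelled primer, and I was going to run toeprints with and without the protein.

Add a third treatment, EttA-EQ2. Toeprinting sees only ribosomes that remain on the mRNA, and acidic nascent peptides probably make some fall off, so your two lanes could match even at a real site. EQ2 has glutamines in place of both catalytic Walker B glutamates. It binds ribosomes with an empty E site and cannot hydrolyse ATP to leave. It traps some at initiation, but others can elongate and be caught at the motif.

1. Purify EQ2, repressing expression until induction because it arrests growth.
2. Make a second template with both aspartates changed to asparagine.
3. Translate each template with buffer, 5 µM EttA or 5 µM EQ2. Lower the EQ2 if it gives only a start band.
4. Include retapamulin initiation markers, ribosome-free controls and sequencing ladders.
5. Count 15–16 nucleotides upstream from each toeprint to find the P site.

An internal EQ2 band counts only if the asparagine template lacks it under the same treatment. If buffer shows nothing there, you have probably captured an unstable complex. The evidence for this approach is limited, so confirm the site with single substitutions in your reporter.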